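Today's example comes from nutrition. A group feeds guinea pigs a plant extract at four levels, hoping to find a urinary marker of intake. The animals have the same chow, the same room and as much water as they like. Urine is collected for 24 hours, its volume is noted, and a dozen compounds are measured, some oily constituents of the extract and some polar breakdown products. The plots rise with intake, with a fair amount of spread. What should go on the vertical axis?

Most of you will say total amount, since that takes out dilution. But how much dilution is there to take out? These animals live alike, and each sample averages a whole day. Much of the spread probably comes from absorption, metabolism and assay recovery. Multiply by volume and you keep all of that, then add an error for whatever dried on the funnel.

In rats kept this way, conversion can make most of a mixed panel worse. Lipophilic compounds are particularly vulnerable, perhaps because their concentrations hardly respond to flow. Even the polar ones may pick up just a few hundredths in R², or drop. That evidence is slim, and guinea pigs may differ, so here is how you find out.

First, ask whether volume changes with intake. If so, you will be altering signal along with noise. Second, multiply concentration by volume. Try amount per kilogram too, if dosing was per kilogram and weights vary.

Third, for each compound, log the detected concentrations and their volumes, and subtract the group means. Call what remains c and v. The scatter in log amount is Var(c) plus Var(v) plus twice their covariance. You see the price? You always add the volume variance, and the covariance has to pay it back.

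Fourth, regress c on v. Minus one means pure dilution, zero means no dependence on flow, and you need to get below minus one half to come out ahead.

Fifth, fit both measures against intake in the same animals, and bootstrap animals within groups for an interval on the change in R². Without a persuasive gain, stay with concentration.

Last, look at rank correlation and whether neighbouring groups separate, since the curve may simply flatten at the top. And if your question becomes what fraction was excreted, use amounts whatever the fit.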